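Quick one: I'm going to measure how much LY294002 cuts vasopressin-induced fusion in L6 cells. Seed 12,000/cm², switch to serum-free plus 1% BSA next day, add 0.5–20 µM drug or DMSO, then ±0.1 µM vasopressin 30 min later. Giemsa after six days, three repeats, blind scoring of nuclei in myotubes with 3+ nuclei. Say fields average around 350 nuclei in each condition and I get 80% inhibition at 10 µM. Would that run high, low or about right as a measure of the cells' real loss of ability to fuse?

The number I'd look at first is the 350 nuclei per field in each condition. LY294002 inhibits PI3K, which supports survival and growth as well as differentiation, so six days without serum could plausibly thin the treated cultures. Myoblasts need neighbours to fuse, and sparse cultures would make the drug look like a stronger fusion blocker than it is. For that to explain your result, though, the treated wells would need substantially fewer cells, and yours end up at the same density as the controls. You're also scoring the fraction of nuclei in myotubes, so small differences in count between fields are already allowed for.

So your figure should be about right. With matched DMSO, blind scoring and three repeats, 80% inhibition at 10 µM means that treated cells, with just as many potential partners, retain roughly a fifth of the fusion response to vasopressin. Calculate it from the vasopressin-induced increase in fusion index, subtracting the corresponding no-vasopressin value at each dose, and report the nuclear counts alongside the curve.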